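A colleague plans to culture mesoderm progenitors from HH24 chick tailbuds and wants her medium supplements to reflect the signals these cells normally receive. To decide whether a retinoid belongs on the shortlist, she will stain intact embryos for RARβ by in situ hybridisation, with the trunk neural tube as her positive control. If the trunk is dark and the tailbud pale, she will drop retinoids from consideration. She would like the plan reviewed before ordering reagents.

Most people would start with RARβ too, since it is the standard retinoic acid (RA) target. In the HH24 chick tailbud, however, it stains faintly even though RA signalling is active. Her rule would discard a signal that these progenitors normally receive. The trunk control would not catch the error, because it shows only that the probe works.

She should base the decision on Crabp2, another RA target, and score the mesoderm progenitors specifically. Its tailbud staining is clear, rises with added RA, and falls in most specimens when RA receptors or RA synthesis are blocked. Local signalling also fits the tissue's enzymes: by HH24, the tailbud expresses Raldh2, which makes RA, and has lost transcripts for Cyp26a, which degrades it.

Is the switch sure to give her the right medium? She can rely on Crabp2 for a qualitative picture of RA activity in this tissue. It does not measure concentration, so it cannot tell her how much retinoid, if any, her cultures need supplied. She should order the Crabp2 probe and keep retinoids on the shortlist.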